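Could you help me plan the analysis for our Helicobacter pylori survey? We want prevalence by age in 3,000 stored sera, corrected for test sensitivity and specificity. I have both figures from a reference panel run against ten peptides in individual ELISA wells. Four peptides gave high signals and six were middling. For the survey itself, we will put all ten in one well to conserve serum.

First remeasure sensitivity and specificity in the survey format, because borrowing the old sensitivity could understate prevalence. A shared well typically reads below the serum's strongest peptide despite excess antigen, probably through lost two-armed binding. Middling peptides suffer most, so build from your four strong ones. Run the reference sera on each candidate pool and on individual wells, since even small pools perform inconsistently across labs. Give each pool its own cutoff from negatives, and confirm the winner on independent sera. Then use its figures: prevalence = (positive fraction + specificity − 1)/(sensitivity + specificity − 1).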